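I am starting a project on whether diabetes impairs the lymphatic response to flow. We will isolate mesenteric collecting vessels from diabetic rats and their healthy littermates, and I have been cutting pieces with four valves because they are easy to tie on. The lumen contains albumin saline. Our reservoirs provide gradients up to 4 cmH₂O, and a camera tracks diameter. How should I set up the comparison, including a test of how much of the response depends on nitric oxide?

Cut two-valve segments instead. Even healthy rat mesenteric segments with three or four valves rarely show inhibition at your gradients, so both groups could look unresponsive and hide a real defect. Flow equals the pressure difference divided by the summed pipette and vessel resistances, so extra length probably leaves too little shear. Most two-valve segments respond in ordinary albumin saline.

Use matched pipettes with tips near 100 µm, and equilibrate for 45–60 minutes at 3 cmH₂O and 37°C. Record two minutes each at inlet/outlet pressures of 3/3, 4/2 and 5/1. After recovery, add 100 µM L-NAME to the bath for 20–30 minutes and repeat. Compare the L-NAME-sensitive inhibition between groups.

If you must keep long pieces, 1 mM luminal L-arginine makes most respond, but you would be comparing enhanced responses and might mask a diabetic deficit. Arginine also often overcomes L-NAME, so reserve blockade for separate, unsupplemented vessels.

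The evidence for this advice is limited, so first confirm that short segments from your healthy rats slow on your own rig.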